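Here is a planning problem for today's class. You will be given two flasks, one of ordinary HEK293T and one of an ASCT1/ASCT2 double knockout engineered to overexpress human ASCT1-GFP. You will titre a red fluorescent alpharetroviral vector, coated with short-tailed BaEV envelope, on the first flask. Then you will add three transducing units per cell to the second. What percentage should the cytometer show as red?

Poisson statistics tempt you to say 95%. The answer is nearer 0.1%. Your units were defined on cells with ASCT2, and in HEK293T, human ASCT1 lets this vector in hundreds of times less efficiently. Oddly, it supports BaEV-driven cell fusion very well, and that mismatch is unexplained.

So what do you do at the bench? If you just want the gene inside, use VSV-G, which has no need of ASCT2.

If you want BaEV entry, measure it before you commit. Put MOI 0.1, 1 and 3 on both lines and on the bare knockout, with mock and VSV-G controls. Count at least 100,000 cells on day 3, and compare titres at doses that haven't saturated. Then spinoculate at MOI 3 for two hours, at 1,200×g and 23 °C. You'll win back several-fold, and you'll raise the background, so spin the knockout too and subtract it.

Whether untagged, native ASCT1 in other cells shows so large a gap remains an open question. For any human target without ASCT2, then, choose VSV-G or budget from the fraction you measure on that target.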